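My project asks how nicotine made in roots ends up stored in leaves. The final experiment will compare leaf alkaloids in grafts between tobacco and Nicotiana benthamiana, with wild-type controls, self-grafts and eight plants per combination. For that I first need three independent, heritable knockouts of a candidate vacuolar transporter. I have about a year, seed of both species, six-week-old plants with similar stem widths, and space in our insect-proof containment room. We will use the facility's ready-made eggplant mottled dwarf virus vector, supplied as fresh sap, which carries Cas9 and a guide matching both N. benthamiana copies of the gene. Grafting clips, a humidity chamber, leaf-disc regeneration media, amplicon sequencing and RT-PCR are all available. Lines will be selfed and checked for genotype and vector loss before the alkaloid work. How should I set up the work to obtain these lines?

My tightest resource is time, because the year has to cover infection, regeneration, selfing and the final grafts. This rhabdovirus should spread Cas9 and the guide through N. benthamiana leaves, but I cannot count on it reaching the germline. Simply collecting seed from inoculated plants could cost me a generation and yield nothing. Regenerating shoots from infected leaves avoids that dependence, since the edited cells themselves give rise to the flowering plant.

The clips and matched stems make graft delivery tempting, but I see little for it to solve. I already have infectious sap and a susceptible host, and an infected rootstock would not obviously get the vector into the scion's meristem. Tobacco does not need editing either, as it can serve as the wild-type partner later.

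Harvest timing is a trade-off. Very early leaves may contain few edits, whereas long-infected tissue may regenerate poorly, so young leaves with clear systemic symptoms seem the best choice. Needing all four alleles disrupted will reduce the yield, but continued Cas9 expression works in my favor, and selfing can fix remaining heterozygous edits. Chimeras and persistent virus could mislead me in the regenerants, though my planned progeny checks cover both, and I expect little seed transmission. Infected regenerants may set fewer seeds, but I need only a modest number from each.

I will take the standard route, rubbing the fresh sap onto several N. benthamiana plants now and regenerating discs from systemically infected leaves after roughly two to four weeks. I will sequence both gene copies in a few dozen shoots, self the best frameshift carriers from separate source plants, and keep three independent lines whose progeny are fully mutant and negative by RT-PCR. That should take about seven to nine months, leaving the grafting supplies for the alkaloid experiment, with freshly sown partners.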